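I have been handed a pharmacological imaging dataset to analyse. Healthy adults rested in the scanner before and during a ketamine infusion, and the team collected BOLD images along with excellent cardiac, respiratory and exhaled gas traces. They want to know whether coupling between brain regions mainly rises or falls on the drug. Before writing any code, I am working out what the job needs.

These correlations arise from anything that makes regions fluctuate together, including neurons, pulsation, breathing and movement. Ketamine disturbs physiology, and even excellent traces leave some structured artefact unmodelled. Tissue or physiological regression could therefore give me mostly increases where spatial independent component analysis (ICA) denoising gives mostly decreases.

So I will decompose each run and inspect the noise labels in both states. ICA misses global noise, so my main model will remove noise components, physiological regressors and 24 motion terms together, with everything high-passed at 0.01 Hz. I also need tissue-only, physiology-only and ICA-only versions, each retaining motion.

Could simply having more regressors flip the sign? I will phase-randomise each ICA and physiological regressor until its correlation with the original has magnitude below 0.1, then add these to the tissue model. If that mimics ICA, I should suspect nonspecific signal loss.

For each version I will test atanh(r_drug) − atanh(r_baseline) with false discovery rate correction, calling only shared changes robust. If the drug's noise is substantial I will favour ICA, remembering that it can remove neural signal too.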